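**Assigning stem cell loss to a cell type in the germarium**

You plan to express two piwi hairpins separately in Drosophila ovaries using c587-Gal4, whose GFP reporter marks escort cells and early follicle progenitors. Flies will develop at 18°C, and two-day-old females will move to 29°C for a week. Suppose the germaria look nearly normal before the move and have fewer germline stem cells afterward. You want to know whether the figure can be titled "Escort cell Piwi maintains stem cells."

**Problem:** The knockdown extends beyond the GFP. In the germarium, c587-driven piwi RNAi also depletes cap cells, which support stem cells too. After room-temperature rearing and a week at 29°C, Piwi is essentially undetectable in cap and escort cells. Rearing at 18°C keeps germaria looking nearly normal until the shift, but cap cell Piwi still ends up reduced.

**Cause:** The likely explanation is adult Gal4 activity sufficient for RNAi but too weak for visible GFP, although depletion could instead persist from larval precursors.

**Procedure:**

1. Stain for Piwi itself. For each hairpin, process knockdown and driver-only ovaries together, both before and after the shift.
2. Identify cells without relying on Gal4. PZ1444 labels cap and escort cells, which you can separate by position and shape. Examine the neighboring terminal filament as well.
3. Compare cap cells with control cap cells, and likewise for every other type. Cap cells normally have less Piwi than escort cells, so comparing those two would mislead you. Confirm that control staining is clearly above background.
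4. Count a GFP-negative cell type as affected if its staining is reduced at either time. Keep the narrower map for a hairpin only if GFP-negative cells match controls at both times while escort cells lose Piwi.
5. If staining is low before the shift, stain flies carrying the hairpin without Gal4. Loss in those flies indicates leaky expression, so replace that hairpin.
6. If unmarked cells are affected and leakiness is not the explanation, first try Gal80ts, which inhibits Gal4 at cool temperatures. Restain at both times to learn whether it spares them.
7. To single out one of several depleted types, try a more selective driver and verify it with the same staining.

**Decision:** Germ cells keep Piwi in this knockdown, so a somatic requirement stands. Until you separate the depleted types, title the figure "Somatic Piwi maintains stem cells" and attribute the phenotype to one or more of them.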